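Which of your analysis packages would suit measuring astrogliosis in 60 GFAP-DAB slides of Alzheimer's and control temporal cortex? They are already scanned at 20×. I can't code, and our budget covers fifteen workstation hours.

I'm an AI assistant, so I don't have packages or workstation time to offer, but for this job I'd choose QuPath. It is free, opens most scanner formats, handles DAB well and needs no coding. It also runs on an ordinary computer with about 16 GB of RAM, so you can save your paid hours for batch processing.

Measure the percentage of gray matter area that is GFAP positive. Your 20× scans are ample for this, and it is more reliable than counting overlapping astrocytes.

- Create one project, mask the image names, set the image type to Brightfield H-DAB and estimate stain vectors from a representative region.
- Outline comparable stretches of cortex, excluding folds, large vessels and the intensely stained subpial band. Keep white matter separate because its baseline GFAP is high.
- Create a pixel thresholder on the DAB channel at about 1 µm per pixel. Start near 0.2 optical density and tune it on six to eight slides spanning weak to strong staining.
- Apply the same stain vectors and threshold to every slide. The Workflow tab can turn your clicks into a script to run across the project.
- Inspect each overlay, export the measurements and analyze one value per donor, considering age, postmortem interval and staining batch.

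If everything must happen on the workstation, allow roughly three hours for setup, six for outlining, three for processing and three for checks. Time the first five slides, since outlining is the step most likely to overrun.

If your facility already licenses HALO or Visiopharm, their area quantification tools are equally suitable, and preferable when staff can set them up for you. Ask whether training and unattended processing count toward your hours. Should background vary too much for one threshold, train QuPath's pixel classifier by marking examples from both groups.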